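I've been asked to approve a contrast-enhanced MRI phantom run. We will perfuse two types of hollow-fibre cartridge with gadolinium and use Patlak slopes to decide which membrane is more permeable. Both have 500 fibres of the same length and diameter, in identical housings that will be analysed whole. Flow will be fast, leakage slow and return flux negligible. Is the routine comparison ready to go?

I'd be judging a wall from the total passing through it, and totals grow with area as well as permeability. In brain lesions that causes trouble. Vessels can be fewer and wider, so neither the slope nor its adjustment for plasma volume isolates leakiness. Labs find different directions there, and I'd have to check my own patient data.

But the ambiguity needs unequal surface per volume analysed. Equal fibre counts, lengths and diameters give equal wall area, and the housings give equal volume. Surface therefore cancels, leaving the ratio of slopes as the ratio of permeabilities.

I'll approve it as written. We'll fit each cartridge's mean curve, compare slopes directly without a volume covariate, and call the membrane with the steeper slope more permeable.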